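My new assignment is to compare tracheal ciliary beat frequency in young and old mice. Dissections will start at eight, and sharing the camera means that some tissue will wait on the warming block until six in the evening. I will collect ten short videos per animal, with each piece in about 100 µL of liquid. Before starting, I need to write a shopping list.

I would normally buy medium and serum, but they add cost and undefined ingredients. Saline alone won't do, since warm cilia stop within six hours. Two salts with glucose maintain frequency about as well as complete medium for twelve hours, though the evidence is early, so I'll check spare pieces against medium. Frequency also rises by roughly a third later on, which could masquerade as an age effect. I'll film young and old at matched times after dissection, dissecting and holding everything in 150 mM NaCl, 4.15 mM KCl and 10 mM glucose at 37.5 °C.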